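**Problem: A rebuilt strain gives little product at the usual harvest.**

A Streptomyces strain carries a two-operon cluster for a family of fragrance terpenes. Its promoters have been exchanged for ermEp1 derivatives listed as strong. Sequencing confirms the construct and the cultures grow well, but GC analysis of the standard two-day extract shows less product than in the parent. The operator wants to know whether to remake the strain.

**Possible cause.** The culture may have been harvested partway through production. These promoters can delay the first product from about 12 h to about 24 h and sustain production for additional days. A strength rating obtained in older cultures says little about early growth, and the parent's harvest time may no longer apply.

**Remedy.**

1. Establish the full production curve before rebuilding anything. Grow parent and engineered strains in triplicate. Sample every 12 h for no less than 96 h, and more closely from 12 to 30 h. Quantify every terpene and the dry biomass, since later production may also alter growth and the product mixture.

2. Reset the harvest. Record onset as lying between the last sample without product and the first with it. Extend the run while titers are climbing, and watch for a late decline. Compare strains at their respective optima. This may resolve the problem entirely.

3. Check when and how strongly the promoters work. Put each original and replacement promoter in front of a reporter, using the production host, medium and sampling times. Calculate specific activity as (sample activity − promoterless activity) / dry biomass. Verify transcription of the actual operons by measuring RNA.

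4. If the final titer remains low, examine balance. Driving both operons hard can reduce total output even while enriching a minor product. Test each single replacement alongside the double, and consider pairing a strong promoter with one near native strength.

5. If new clones are needed, randomize both promoters together while retaining the −10 and −35 boxes. Use a host that tolerates the terpenes, and screen about a hundred clones for product near 90 h. Expect only a small minority to rival the parent.

**Caution.** The delay is documented only narrowly, and late transcription has not been proved to cause it. Steps 1 and 3 test whether it applies here.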